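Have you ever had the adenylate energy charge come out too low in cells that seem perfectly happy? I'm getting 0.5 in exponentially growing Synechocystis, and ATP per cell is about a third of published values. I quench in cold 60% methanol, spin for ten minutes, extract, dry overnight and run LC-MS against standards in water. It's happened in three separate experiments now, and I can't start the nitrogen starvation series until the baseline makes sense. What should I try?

A value of 0.5 in growing cells most likely reflects sampling. Cold methanol causes leakage, and ATP can turn over during a dark spin if the sample warms.

Filter 5 to 10 mL under growth lighting and plunge the filter within seconds into cold 40:40:20 acetonitrile, methanol and water containing 0.1 M formic acid. Neutralise with ammonium bicarbonate and run it that day without drying, which can hydrolyse ATP. Add labelled ATP, ADP and AMP at extraction, because standards in water don't correct for unequal ion suppression.

Compare both methods on one culture, spiking labelled ATP alone into separate aliquots. Labelled ADP or AMP reveals breakdown, while adenylates in the quench supernatant reveal leakage. If ATP stays low, cross-check a direct acid extract of whole culture by luciferase after neutralising.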